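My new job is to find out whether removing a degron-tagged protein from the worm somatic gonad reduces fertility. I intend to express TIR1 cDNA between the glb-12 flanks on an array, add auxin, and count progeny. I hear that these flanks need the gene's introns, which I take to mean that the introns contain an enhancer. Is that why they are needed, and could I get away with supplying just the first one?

I should co-inject all four native introns, as three PCR products (1, 2 plus 3, and 4) at 2 ng/µL each, with linear TIR1 product at 25 ng/µL. Without introns these flanks fail in the somatic gonad, and unchanged fertility would mislead me. My enhancer idea is only plausible, as altered array copy number or composition could also explain the effect. It hardly justifies picking intron 1. I'll tag TIR1, compare DNA-matched mixes with and without fragments, and take lines with gonadal signal forward to auxin.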